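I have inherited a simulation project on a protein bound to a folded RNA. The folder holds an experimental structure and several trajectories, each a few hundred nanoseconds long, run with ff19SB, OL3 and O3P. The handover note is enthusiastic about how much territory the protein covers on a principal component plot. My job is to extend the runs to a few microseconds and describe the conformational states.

The pairing of O3P with ff19SB/OL3 catches my eye. This polarizable water can disorganize the protein on just this timescale, and an unraveling terminus would fill a principal component plot very nicely.

Before naming any states, I will inspect the loadings and view the residues that dominate them, especially long loops and chain ends. I will also measure any metal distances and calculate RMSD for each partner alone, since the RNA may look fine regardless. A high, broad protein distribution, say around 7 Å, would worry me. A narrow, shifted one might just be relaxation.

For production I will return to the experimental structure and use fixed-charge water, securing any structural metals. I want about four 500 ns replicas each of ff19SB/OL3 with OPC and ff14SB/OL3 with SPC/E before extending. OPC can hold that long and still lose interface or RNA tertiary contacts later, so I will plot both throughout.

O3P has been examined in only a few complexes, without validation against solution data. These matched runs will show whether my supposed states depend on the model.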